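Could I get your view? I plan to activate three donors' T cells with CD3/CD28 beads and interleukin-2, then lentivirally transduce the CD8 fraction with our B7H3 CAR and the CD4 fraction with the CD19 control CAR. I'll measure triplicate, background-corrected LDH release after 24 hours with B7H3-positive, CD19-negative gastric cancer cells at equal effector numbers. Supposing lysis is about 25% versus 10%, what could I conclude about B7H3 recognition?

You couldn't conclude that the extra killing comes from B7H3 recognition, because the CAR and the T-cell subset change together. All your B7H3 effectors are CD8 cells and all your controls are CD4 cells.

My first thought was whether transduction might skew subset balance, differentiation or growth. But both arms get lentivirus and a CAR, so that is largely shared, and any drift would be small beside the difference you build in by starting with separate fractions.

Could that difference alone give 25% versus 10%? I think it could. After beads and interleukin-2, CD8 cells generally carry more perforin and granzyme than CD4 cells and kill faster. They can also kill tumour cells without the CAR, through receptors such as NKG2D or by recognising the line's mismatched HLA class I. Over 24 hours, a 15-point gap is plausible from that, and it would run in exactly the direction you hope to see. Real B7H3 recognition could give the same numbers, or account for part of them.

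Does anything in the design separate the two? Equal effector numbers don't equalise killing capacity. Background correction removes spontaneous LDH release, but leaves CAR-independent killing in the signal. Three donors and triplicates would only show that the confounded difference is reproducible.

I'd split each donor's CD8 fraction and give one half the B7H3 CAR and the other the CD19 CAR, matching the CAR-positive percentage and culture time, and testing a few effector-to-target ratios. You can do the same with the CD4 cells if you want both subsets. Then add B7H3-knockout versions of the gastric line. If the B7H3 CAR beats the control within the same subset, and that advantage disappears on the knockout, you can attribute it to B7H3 recognition.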